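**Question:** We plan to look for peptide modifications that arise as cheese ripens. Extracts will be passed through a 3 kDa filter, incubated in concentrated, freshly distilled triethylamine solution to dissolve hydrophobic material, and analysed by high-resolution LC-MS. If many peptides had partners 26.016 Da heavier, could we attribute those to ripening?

**Best answer:** Not yet, because a strong chemical treatment stands between the cheese and the detector. Such steps can create forms that look as though they were always there. Hydrochloric acid used to deprotect certain brominated aromatics, for instance, can also exchange bromine for chlorine, probably by reversing the bromination.

Your triethylamine could likewise deplete the original peptides and inflate the variety that you credit to ripening. Distillation does not reliably rid it of acetaldehyde, which adds exactly that mass to N-termini. Acetaldehyde from fermentation would give the same shift, so accurate mass cannot decide.

Mix n-propylamine into the base at 7–9 mol% and wait 20 minutes at room temperature before adding extract. Compare untreated base and an extract given no base, since the scavenger might also reverse genuine adducts. Partners found only with untreated base point to the bottle.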